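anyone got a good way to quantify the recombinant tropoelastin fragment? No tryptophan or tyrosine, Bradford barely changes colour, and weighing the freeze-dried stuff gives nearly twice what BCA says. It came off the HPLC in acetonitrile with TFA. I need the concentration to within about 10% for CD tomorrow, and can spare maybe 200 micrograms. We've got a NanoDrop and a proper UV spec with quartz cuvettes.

Use peptide bond absorbance at 205 nm on the proper UV spec, which should get you within about 10%. Weighing reads high because of water and TFA counterions, and BCA probably reads low on this composition.

1. Dissolve the powder in water or your CD buffer, ideally 10 mM phosphate without chloride. Keep it cold to avoid coacervation, and spin it down.
2. Calculate the extinction coefficient from your sequence with the Anthis and Clore online calculator. Failing that, assume 1 mg/mL gives an A205 of 31 in a 1 cm cell.
3. Make dilutions at roughly 10, 20 and 30 µg/mL by weight. At 1 mL each, that uses only 60 µg.
4. Blank with the same buffer and scan from 200 to 340 nm. Look for an A205 of about 0.15 to 0.8, proportional to concentration, and nearly zero at 320 nm.

TFA also absorbs at 205 nm, but counterion amounts should add only a few percent. If the powder was sticky or smells acidic, redissolve it in water and freeze-dry again overnight. The NanoDrop is only a rough cross-check, and only if your model reaches 205 nm.

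Measure the same stock you use for CD, and save 20 to 50 µg for amino acid analysis so you can rescale the spectra later if needed.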